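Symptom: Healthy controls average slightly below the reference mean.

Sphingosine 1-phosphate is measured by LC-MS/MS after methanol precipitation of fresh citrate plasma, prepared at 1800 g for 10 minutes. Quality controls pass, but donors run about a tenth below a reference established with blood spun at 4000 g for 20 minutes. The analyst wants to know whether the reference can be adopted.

The lowest S1P readings in citrate plasma can occur at intermediate spins. Around 300 g for 15 minutes leaves platelets and much higher S1P. Ten minutes at 1000–2000 g can remove that excess, while 20 minutes at 2000 g or higher can bring a small rebound. Release from tightly packed erythrocytes is a possible, unproven cause. Assuming that gentler always means higher could therefore send you hunting for an extraction loss that does not exist.

1. Count platelets in both preparations. Settings alone are insufficient, since removal differs between laboratories for reasons still unknown. Always spin immediately at a fixed setting. Where many platelets persist, give the separated plasma 15,000 g for 10 minutes before freezing.
2. Interpret the counts. If both preparations are depleted, a small shortfall is plausible, and 0.9 times the reference is a temporary guess. Without that confirmation, apply no multiplier.
3. Measure the conversion. Support for the rebound is limited and other laboratories' findings vary, so divide each donor's fresh draw between the protocols. Average ln(local/reference) across donors, calculate its confidence limits, and exponentiate all three numbers. Multiply the reference mean by the resulting factor.
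4. Compare dilution corrections. Citrate dilutes samples by a nominal 10%, so inconsistent correction could produce a similar gap.
5. Correlate S1P with apolipoprotein M if available. A Spearman coefficient near 0.6 is expected in healthy donors. Weak correlation alongside high S1P points toward platelets or clotting, although sepsis or kidney disease alone can give about 0.2. Hard spins barely alter the correlation, so this cannot replace step 3.
6. Review the standards. Choose co-eluting deuterated S1P, because C17-S1P can experience different ion suppression, and prepare calibrators in fatty-acid-free albumin.

Verify the factor separately for other anticoagulants, processing delays or abnormal blood counts. Never extend it to serum, where clotting roughly doubles S1P.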